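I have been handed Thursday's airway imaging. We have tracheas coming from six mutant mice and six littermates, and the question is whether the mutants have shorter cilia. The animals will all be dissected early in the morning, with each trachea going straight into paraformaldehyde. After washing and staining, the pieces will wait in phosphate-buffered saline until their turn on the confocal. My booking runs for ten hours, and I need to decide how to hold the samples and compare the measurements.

Ten hours in buffered saline makes me pause, because it would matter if I were timing the beat of living cilia. Fresh mouse trachea slows over hours without glucose. For that job I would use 150 mM NaCl, 4.15 mM KCl and 10 mM glucose at 37.5 °C, and I would include time-matched controls because frequency creeps upward in that bath.

These tracheas, though, go into fixative as soon as they come out. The cells will have no metabolism to support and no beat to drift. Length is preserved at fixation, so a piece imaged last is comparable with one imaged first. Glucose and warming would gain me nothing.

I will keep the usual procedure. The stained pieces can wait in phosphate-buffered saline, cold and protected from light. I will code the samples, image the same tracheal region with the same settings, and trace clearly resolved cilia from base to tip. Then I will calculate a mean length for each mouse and compare the six mutants with their six littermates.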